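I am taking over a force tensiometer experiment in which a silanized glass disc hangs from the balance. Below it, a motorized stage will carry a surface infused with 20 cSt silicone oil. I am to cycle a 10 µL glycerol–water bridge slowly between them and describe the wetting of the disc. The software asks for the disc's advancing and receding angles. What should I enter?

I cannot enter the dry pair or call the disc slippery. Oil will climb the bridge and widen the disc's angle range, leaving no plateaus. Its edge will barely move while the infused end slides. The balance alone could mislead me, since this widening brings no large force swings. I need a side camera to record angle and contact radius at each end against gap, with oil present. That captures both behaviours, although any predictive advantage over dry angles is unproven. I will bypass the two-angle setting and use the measured curves.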